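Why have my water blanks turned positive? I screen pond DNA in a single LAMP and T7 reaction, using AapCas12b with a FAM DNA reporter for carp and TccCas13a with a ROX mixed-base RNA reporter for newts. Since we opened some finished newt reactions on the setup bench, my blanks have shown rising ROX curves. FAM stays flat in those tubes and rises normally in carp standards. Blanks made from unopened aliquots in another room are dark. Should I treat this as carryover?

Yes, this looks like ordinary amplicon carryover.

There is a lookalike with your enzyme pair. When its target activates it, AapCas12b can chew through a mixed-base RNA reporter, so carp DNA could produce an apparent newt signal. Experience with this varies between labs, which is why a carp-only reaction is worth checking for ROX whenever you validate such an assay. That problem requires active Cas12b, comes with a signal in the DNA channel, and survives a change to clean reagents.

Your affected tubes are water blanks with flat FAM, while the standards show that FAM detection works. Cas12b is therefore inactive in those blanks and cannot account for their ROX signal. The dark blanks from fresh aliquots also point to contamination, and changing enzymes or reporters would not cure it.

Discard the exposed working stocks, clean the bench and pipettes with a suitable DNA-destroying agent, and set up away from amplified material. Keep finished tubes closed. Once the blanks are consistently negative, repeat the pond samples from the affected runs.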